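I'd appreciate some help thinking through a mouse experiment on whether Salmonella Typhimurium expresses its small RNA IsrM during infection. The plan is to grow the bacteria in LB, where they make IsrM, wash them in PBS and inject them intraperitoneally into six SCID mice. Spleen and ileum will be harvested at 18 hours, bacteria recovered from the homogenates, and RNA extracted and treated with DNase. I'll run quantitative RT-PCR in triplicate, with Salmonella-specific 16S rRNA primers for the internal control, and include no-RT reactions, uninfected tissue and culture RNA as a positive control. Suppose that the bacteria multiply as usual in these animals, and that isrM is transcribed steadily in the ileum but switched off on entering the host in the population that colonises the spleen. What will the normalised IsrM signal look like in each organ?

Because the bacteria go in already containing IsrM, the thing to consider is whether RNA made in LB could survive long enough to make the spleen look positive. Quantitative RT-PCR measures the RNA present, so it would count leftover molecules just as it counts new ones.

For that to matter, a substantial share of the starting IsrM would have to last 18 hours. Bacterial small RNAs typically have half-lives from a few minutes to around an hour. Even allowing a generous two hours, you would have nine half-lives, leaving roughly 0.2% of the original amount. The bacteria are also multiplying and making new ribosomes, which dilutes any remaining IsrM further relative to 16S. Bacteria killed by phagocytes have their RNA degraded, so they are unlikely to provide a lasting reservoir. Carryover from the inoculum is therefore too small to mimic continued expression.

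In the ileum, steady transcription replaces IsrM as it decays and maintains it in each cell. You will probably recover fewer Salmonella there than from the spleen after intraperitoneal injection, so the raw Ct values may be later, but normalising to Salmonella 16S accounts for the difference in numbers. Your no-RT reactions and uninfected tissues will establish the background from DNA, host RNA and gut flora, while the culture RNA will confirm that the IsrM assay works.

You should see a clear normalised IsrM signal in the ileum, although its size relative to the LB culture depends on how strongly the gene is transcribed there. In the spleen, 16S should amplify strongly while IsrM is at or near background, with any trace probably hundreds of times or more below the culture value.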